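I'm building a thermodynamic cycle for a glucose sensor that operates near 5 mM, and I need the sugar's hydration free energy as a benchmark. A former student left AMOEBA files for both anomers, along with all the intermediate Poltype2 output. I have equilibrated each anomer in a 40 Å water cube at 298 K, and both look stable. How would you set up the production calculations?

Run both anomers with their oxygen quadrupoles at full gas-phase strength. Your inherited files may contain the customary hydroxyl scaling of 0.7 or 0.6. It works for small alcohols, but in glucose it weakens hydrogen bonding at five sites and would leave your benchmark some 4–6 kcal/mol less negative than the usual experimental figure. Longer sampling cannot recover that.

Start with the intermediate output. Confirm that it used grid-based distributed multipole analysis, since my estimates need rechecking otherwise. Then put the unscaled quadrupoles beside the final ones. Wherever a factor was applied, divide every component by that factor. Concentrate on the hydroxyl oxygens, as the ring oxygen hardly affects the answer, and introduce no scaling on the hydrogens.

Next, re-equilibrate and obtain three free energies for each anomer. Let A be that of removing electrostatics in vacuum, B that of removing electrostatics in water, and C that of removing van der Waals interactions with water. The hydration free energy is A − B − C. Do everything in triplicate and quote the spread, because bootstrap errors will look too good.

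The β result should land around −26 kcal/mol. Calculate 0.36 × ΔG(α) + 0.64 × ΔG(β) for comparison with −25.5 kcal/mol.

That target is uncertain because glucose barely evaporates, so examine the trajectories too. Using a 3.5 Å donor–acceptor limit and angles over 145°, you should find roughly 11 hydrogen bonds with water and donor lifetimes near 8 ps. That lifetime is realistic for β but probably long for α. At 0.1 mol/kg, diffusion should approach 6.6 × 10⁻¹⁰ m²/s after finite-size correction. Shell structure won't distinguish the parameter choices.

Your sensor sits comfortably below the approximate 0.5 mol/kg limit of this advice. Near 4 mol/kg, expect diffusion about fivefold too slow, which is twice the slowdown of the 0.7 model.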